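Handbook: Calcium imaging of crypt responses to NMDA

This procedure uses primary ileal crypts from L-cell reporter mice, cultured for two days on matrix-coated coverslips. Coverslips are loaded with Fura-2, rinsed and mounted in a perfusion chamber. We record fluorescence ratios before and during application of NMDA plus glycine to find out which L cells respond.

1. Load, rinse and perfuse with 1.2 mM Mg²⁺ by default. Omitting it unblocks NMDA receptors, but crypts can detach rapidly, even in calcium-containing buffers that GLUTag cells tolerate.
2. Before using less, perfuse spare coverslips at 1.2, 0.6, 0.3 and 0.1 mM for a full recording, counting the same fields before and afterwards. The warning is anecdotal, so no safe threshold is known.
3. Adopt the lowest level that preserves attachment and control responses, since lifted cells cannot be followed.
4. Interpret silent cells cautiously, because the remaining Mg²⁺ still blocks many channels.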